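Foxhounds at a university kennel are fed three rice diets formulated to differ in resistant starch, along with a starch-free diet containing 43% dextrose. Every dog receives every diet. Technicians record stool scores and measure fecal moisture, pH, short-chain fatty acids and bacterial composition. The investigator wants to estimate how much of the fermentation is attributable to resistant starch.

The 43% dextrose gives the control a second way to affect feces: it can cause diarrhea, probably by holding water in the intestine.

A measured wet acid concentration is W = D × f, where D is concentration per gram of dry feces and f is the dry matter fraction. Calculating D = W/f therefore removes dilution.

Now write, schematically, D = B + R + I, for baseline, resistant starch effect and illness effect. A tolerated rice diet gives B + R, while a diarrheic control gives B + I. Their difference is R − I. When illness lowers the acids, I is negative, so an apparent benefit arises even if R is zero. Elevated pH and shifted bacteria are confounded likewise.

Subtracting two tolerated diets instead leaves R₂ − R₁, plus any processing effect. Hence, inspect stool scores first, report any diarrhea, and estimate effects from all pairs of tolerated diets. A fourfold span at low resistant starch levels may leave total acids and microbiota nearly unchanged. Published findings are inconsistent, so check these contrasts in your own animals.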